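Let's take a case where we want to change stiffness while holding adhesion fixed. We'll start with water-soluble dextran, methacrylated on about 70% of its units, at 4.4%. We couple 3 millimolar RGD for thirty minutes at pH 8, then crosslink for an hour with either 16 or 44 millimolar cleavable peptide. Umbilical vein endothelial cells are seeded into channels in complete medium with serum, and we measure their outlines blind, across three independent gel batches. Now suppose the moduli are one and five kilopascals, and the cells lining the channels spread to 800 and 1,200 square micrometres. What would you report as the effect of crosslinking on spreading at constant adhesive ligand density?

Adhesion stays fixed only if the other ingredients neither alter RGD density nor supply another way to attach. The dextran provides roughly 150 millimolar methacrylate. RGD takes 3 millimolar, and a dithiol crosslinker takes at most 32 or 88, so sites remain in excess. Because RGD is coupled first under identical conditions, incorporation should match. Unequal swelling could dilute it differently, but heavy methacrylation limits swelling, and modest differences at this generous ligand level are unlikely to change spreading by half.

Those methacrylates also add hydrophobicity, which might let serum vitronectin or fibronectin adsorb. To explain the result, adsorbed protein would have to rival millimolar RGD and be more effective on the stiffer gel. Yet the polymer remains water-soluble, the gel is highly hydrated, and additional crosslinking consumes methacrylates. Substantial adhesion by this route is unlikely, and an RGD-free gel in serum would be expected to retain few spread cells.

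The result to report is a 1.5-fold increase in spread area, from 800 to 1,200 square micrometres, as crosslinker rises from 16 to 44 millimolar and modulus from one to five kilopascals. This is a 50% effect of crosslinking at a constant nominal 3 millimolar RGD.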